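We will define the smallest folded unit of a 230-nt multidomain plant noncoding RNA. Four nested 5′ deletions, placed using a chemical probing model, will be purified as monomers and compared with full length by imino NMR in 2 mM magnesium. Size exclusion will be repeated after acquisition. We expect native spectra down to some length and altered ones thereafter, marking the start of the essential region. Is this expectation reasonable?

Reviewers will ask about aggregation at NMR concentrations, but sizing the samples before and after acquisition addresses that. The weaker point is reading a few nested deletions as a one-way decline. An incompletely removed element can obstruct a remainder that is sound by itself, and successive cuts may all share that defect. Protein mappers meet this when several truncations kill function but removal of the entire region partly restores it, possibly because no misfolded remnant is left.

Your remnants would be strands deprived of their partners, which probably pair elsewhere. Probing cannot guarantee that you avoid them, since models built on it can miss real helices. Several altered spectra in a row could thus make dispensable sequence look essential and inflate your unit.

In somewhat smaller RNA without magnesium, native folding can be lost and regained with shortening, and can rest on just one or two terminal nucleotides. The evidence is narrow, so treat this as a possibility to test under your conditions. Replace the four deletions with a ladder in 10-nt steps from both ends, and mix the primers to obtain asymmetric fragments shorter than those that fail. Score both new and missing peaks. If recovery occurs, core signals should return to their full-length positions as foreign ones vanish. Wherever adjacent constructs bracket a change, shift one end in single nucleotides, and verify the shortest clean fragment by imino NOESY before naming a boundary.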